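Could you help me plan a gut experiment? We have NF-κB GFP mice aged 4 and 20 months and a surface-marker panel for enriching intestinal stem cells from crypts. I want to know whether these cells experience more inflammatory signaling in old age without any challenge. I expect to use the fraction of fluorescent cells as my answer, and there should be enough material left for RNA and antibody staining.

A positive fraction tells you what share of gated cells clear a brightness threshold, and it can move against other measures of the pathway. That happens in marrow hematopoietic stem cells of one NF-κB GFP line, where age reduces the fraction but raises separately measured endogenous readouts.

For your crypts, sort the entire stem cell gate from untreated mice at each age and keep a record of its fluorescent fraction. Assay several NF-κB target transcripts, including Il6, in that fresh material, and stain a parallel sample for phospho-p65. Interpret these as a group, since no one transcript belongs solely to NF-κB. Any stimulation or replating experiments should serve to profile the reporter, as they cannot settle why a fraction declines.

Is this certain to work? You can rely on the logic of the check: opposite age trends mean fluorescence alone is inadequate. I can't promise which outcome you'll get, because the marrow mismatch isn't established for intestine. Collect both kinds of data and answer your question from the endogenous ones.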